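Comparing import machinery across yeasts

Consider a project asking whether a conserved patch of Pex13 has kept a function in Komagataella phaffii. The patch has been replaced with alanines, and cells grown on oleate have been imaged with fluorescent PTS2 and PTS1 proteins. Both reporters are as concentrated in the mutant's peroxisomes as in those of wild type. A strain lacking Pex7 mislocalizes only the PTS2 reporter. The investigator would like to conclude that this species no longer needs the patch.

Retest the mutant with Pex7 lowered to a level at which wild type still imports normally. Pex7 is a reusable carrier, and spare molecules together with new synthesis may maintain delivery even when recycling fails. The knockout cannot reveal this reserve.

1. Prepare wild type and mutant with native and reduced Pex7, keeping both reporters and the knockout control. In Saccharomyces cerevisiae, a starting recipe is a tetracycline-responsive riboswitch just upstream of the start codon, with 250 µM tetracycline during 16 hours of induction at 30 °C in rich medium containing 2% glycerol and 0.1% oleate. Adapt this to your species and treat controls identically.
2. Calibrate the reduction, since everything else depends on it. Immunoblot Pex7 using a small tag shown to preserve function. Aim for about tenfold less, with similar amounts in both strains, and weaken repression if wild-type import fails. The evidence is largely qualitative and concerns one yeast motif, so try several levels.
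3. Measure peroxisome-to-cytosol fluorescence for both reporters, comparing the strains at each level. Look for a PTS2 gap that appears when Pex7 is scarce while PTS1 stays normal. Failure of both suggests a general defect.
4. Locate Pex7 at native expression. Clear lysates at 2,000g, pellet organelles at 20,000g, and compare pelleted with total Pex7, immunoprecipitating first if the signal is faint. Enrichment in the mutant suggests failed return to the cytosol. It should vanish without the PTS2 coreceptor, which is Pex20 in this species, and largely persist without the PTS1 receptor Pex5.

If a gap opens, report that the patch is required when Pex7 is limiting. Depletion alone cannot distinguish weaker entry from faulty recycling, and placing Pex7 inside the organelle requires protease protection. With only the original images, report that no defect was detected at native Pex7 levels and that a role remains open.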